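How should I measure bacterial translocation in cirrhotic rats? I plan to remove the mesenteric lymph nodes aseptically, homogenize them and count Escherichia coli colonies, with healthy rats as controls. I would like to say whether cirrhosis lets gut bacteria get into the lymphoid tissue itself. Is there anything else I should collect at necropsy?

Save matched nodes for histology. Your plates will show that live E. coli are associated with the nodes, but a homogenate cannot tell you where they were.

In young mice given certain Bordetella pertussis strains intranasally, day-5 lung-draining nodes produce plenty of colonies while microscopy finds organisms only on the capsule or in adjacent tissue. Whether rat mesenteric nodes behave that way is an open question, so check yours.

Fix the imaging nodes on the day you plate the others. Label E. coli, mark B-cell and T-cell zones with antibodies suitable for rat, and tile complete sections at several depths. Tally bacteria in each zone, at or just under the capsule, and in attached tissue. Look for intact cells, since antiserum also picks up fragments.

Before believing an empty interior, multiply colonies per node by the fraction of the node you imaged. An expectation of one or two bacteria means you need more sections.

Use the plates for viable burden, and base your statement about lymphoid tissue on the zone counts.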